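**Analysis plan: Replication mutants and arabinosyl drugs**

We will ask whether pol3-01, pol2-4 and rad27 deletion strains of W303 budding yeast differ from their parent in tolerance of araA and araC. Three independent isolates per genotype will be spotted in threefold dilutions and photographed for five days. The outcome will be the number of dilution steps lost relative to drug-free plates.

Comparisons will use only isolates expressing both human adenosine kinase and human deoxycytidine kinase at similar levels on blots, because initial phosphorylation is what limits drug action. Strains will be made prototrophic and assayed on defined medium omitting thiamine, adenine, uracil and leucine, where native import suffices. We rejected a transporter plus deoxycytidine kinase because it adds dispensable uptake and may activate araA poorly. Genotypes will be scored at doses, titrated from about 10–20 μM, that spare the engineered parent but inhibit the engineered pol3-01 control.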